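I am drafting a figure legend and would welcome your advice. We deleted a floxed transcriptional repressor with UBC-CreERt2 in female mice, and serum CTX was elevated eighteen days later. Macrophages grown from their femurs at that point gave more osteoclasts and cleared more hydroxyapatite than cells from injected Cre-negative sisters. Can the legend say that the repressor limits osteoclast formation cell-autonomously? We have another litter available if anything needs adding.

That legend could assign the repressor to the wrong cell. Eighteen days of altered hormones or stromal signals may change precursors in ways that persist in culture, and this alone could produce both findings. For now, write: "Marrow from knockout mice has greater osteoclast-forming capacity, which may reflect either gene loss in precursors or their previous environment."

Keep the spare litter free of tamoxifen and grow macrophages from both genotypes. Before RANKL, expose half of each culture to 4-hydroxytamoxifen, initially 300 nM for 72 hours, and half to vehicle. Check survival and confirm protein loss by immunoblot. Repeat your counts and resorption assay, adding secreted TRAP, a submaximal RANKL dose and wells with M-CSF only.

Subtract the drug-versus-vehicle difference in Cre-negative cultures from that in Cre-positive cultures, and compare the confidence interval with your present effect. Claim autonomy only if the increase is reproduced. If it is clearly absent despite efficient deletion, other cells are the likelier cause, though culture can miss early or niche-dependent roles.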